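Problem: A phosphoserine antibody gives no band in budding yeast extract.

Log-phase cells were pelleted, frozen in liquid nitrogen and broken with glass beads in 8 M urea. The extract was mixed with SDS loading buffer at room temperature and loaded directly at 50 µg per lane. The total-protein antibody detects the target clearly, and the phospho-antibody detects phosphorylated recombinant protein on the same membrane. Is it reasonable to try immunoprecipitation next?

Heating cells in SDS can erase a phospho-specific signal while the total protein remains visible, even with phosphatase inhibitors present. A blank from such an extract should be compared with unheated bead lysis of the same culture before any enrichment. These cells, however, were already broken with beads and the sample was never heated, so that explanation does not apply.

Go ahead with the immunoprecipitation. Dilute the urea to a level the antibody tolerates, using cold buffer with phosphatase inhibitors, and probe the recovered material for both phosphorylated and total protein.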